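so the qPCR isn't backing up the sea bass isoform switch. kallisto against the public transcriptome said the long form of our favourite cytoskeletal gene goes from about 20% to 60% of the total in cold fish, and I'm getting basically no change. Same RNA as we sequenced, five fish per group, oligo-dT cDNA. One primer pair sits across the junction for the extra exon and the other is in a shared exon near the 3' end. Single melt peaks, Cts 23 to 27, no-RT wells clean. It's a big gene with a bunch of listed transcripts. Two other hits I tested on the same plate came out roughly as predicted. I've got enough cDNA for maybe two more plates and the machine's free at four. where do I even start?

My best bet is that kallisto misassigned reads among incomplete or similar transcript models. Check before spending cDNA.

1. Align the reads to the genome and count junction reads including and skipping the exon in each fish. Unchanged inclusion supports your qPCR. Look for unannotated exons or UTR changes that could have misled kallisto.
2. Map both primer pairs against every listed transcript. The junction may also occur in other isoforms, or the shared exon may not be universal.
3. If inclusion really rises, suspect oligo-dT underrepresenting an exon far from the 3' end, and remake cDNA with random hexamers.

Use four o'clock only if the junction counts support a switch, running a pooled dilution series to check efficiencies. Save the other plate for inclusion versus skipping primers.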